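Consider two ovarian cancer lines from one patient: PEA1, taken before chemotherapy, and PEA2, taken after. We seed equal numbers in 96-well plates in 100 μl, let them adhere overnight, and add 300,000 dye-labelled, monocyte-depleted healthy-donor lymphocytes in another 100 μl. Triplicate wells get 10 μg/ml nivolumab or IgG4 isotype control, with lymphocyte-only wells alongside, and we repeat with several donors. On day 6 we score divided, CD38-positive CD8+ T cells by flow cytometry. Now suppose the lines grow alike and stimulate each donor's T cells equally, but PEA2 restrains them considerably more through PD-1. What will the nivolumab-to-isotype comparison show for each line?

I expect the donor T cells to respond to foreign HLA on the cancer cells, upregulate PD-1 and then be restrained by its ligands. Nivolumab at 10 μg/ml is roughly 70 nM, ample to block the receptor, and six days allows several divisions.

Could the cancer-cell-to-lymphocyte ratio favour one line? That would matter if one overgrew the well or supplied a much stronger stimulus. Here, though, they are seeded equally, grow alike and stimulate equally, so their effective ratios are matched. The ratio could alter the size of both responses, but I see no reason for it to create or reverse the difference.

I also wonder about a ceiling hiding the rescue. Only a minority of CD8+ cells are alloreactive, and 1.5 million lymphocytes per ml is an ordinary culture density, so there should be room for additional expansion to show.

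I therefore expect a larger nivolumab-to-isotype increase in divided, CD38-positive CD8+ cells with PEA2. Its isotype baseline should be lower, and blockade should bring both lines towards a similar level. PEA1 should show a smaller increase, or little change if it barely engages PD-1. Magnitudes will vary by donor, while lymphocyte-only wells should stay near background.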